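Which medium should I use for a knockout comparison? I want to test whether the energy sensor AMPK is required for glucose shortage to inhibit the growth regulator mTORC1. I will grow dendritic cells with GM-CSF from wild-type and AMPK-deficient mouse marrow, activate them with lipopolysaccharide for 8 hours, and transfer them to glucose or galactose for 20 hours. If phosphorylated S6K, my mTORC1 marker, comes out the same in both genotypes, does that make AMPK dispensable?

No, because your wild type would have no response for the knockout to lose. In wild-type dendritic cells prepared this way, galactose leaves AMPK inactive and mTORC1 active. Lowering glucose flips both.

Step glucose down from 10 mM to zero, using dialysed serum and no substitute sugar. Include 20 nM rapamycin as your mTORC1-off reference, and confirm viability in both genotypes. Find where wild-type cells lose phosphorylated S6K and gain phosphorylated acetyl-CoA carboxylase, an AMPK target. Persistent S6K phosphorylation in the knockout there would support a requirement for AMPK, so compare genotypes at those concentrations.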